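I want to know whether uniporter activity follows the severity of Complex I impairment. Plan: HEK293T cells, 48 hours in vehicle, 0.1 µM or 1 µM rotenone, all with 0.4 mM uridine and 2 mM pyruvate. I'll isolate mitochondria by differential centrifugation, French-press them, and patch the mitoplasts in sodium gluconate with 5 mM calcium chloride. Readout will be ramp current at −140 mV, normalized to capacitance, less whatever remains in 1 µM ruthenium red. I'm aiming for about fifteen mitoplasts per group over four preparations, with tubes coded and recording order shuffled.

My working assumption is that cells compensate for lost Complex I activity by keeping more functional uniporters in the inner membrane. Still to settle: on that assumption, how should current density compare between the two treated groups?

The quantity of interest is the number of functional uniporters per area of inner membrane after 48 hours. These membrane-embedded complexes should remain through centrifugation and French pressing, while cytosol and most free rotenone are discarded. Badly damaged mitochondria may be lost or fail to seal, which could narrow a difference, but reversing it would require strong selection against channel-rich mitoplasts specifically at the higher dose. Nothing here suggests that. During recording, voltage clamp removes differences in native membrane potential, capacitance corrects for area, and ruthenium red subtraction removes insensitive leak. Gluconate binds some calcium equally in all groups, leaving ample free calcium to carry current and block sodium permeation.

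Rotenone could also affect the current independently of Complex I. It is lipophilic, so some may survive isolation, but a direct effect would require substantial channel modulation after extensive dilution into drug-free solutions. That is unlikely, and adding rotenone acutely to vehicle mitoplasts would check it. Microtubule disruption during culture is possible at 1 µM, although it has no obvious route to increasing channel density in isolated inner membrane.

The remaining question is whether the doses produce different degrees of impairment. Rotenone inhibits cellular respiration at roughly nanomolar to tens of nanomolar concentrations, with serum and plastic reducing the free dose. Thus 0.1 µM should give substantial, probably incomplete inhibition, and 1 µM nearly complete inhibition. This compresses the expected gap without changing its direction. Oxygen consumption in parallel cultures would show how far apart the doses lie, while uridine and pyruvate should keep both groups viable enough to adapt.

On the stated assumption, ruthenium red-sensitive inward current density at −140 mV should be larger, meaning more negative in pA/pF, after 1 µM than after 0.1 µM rotenone, with both exceeding vehicle. The step between doses should be far less than tenfold and may be smaller than the step from vehicle to 0.1 µM.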